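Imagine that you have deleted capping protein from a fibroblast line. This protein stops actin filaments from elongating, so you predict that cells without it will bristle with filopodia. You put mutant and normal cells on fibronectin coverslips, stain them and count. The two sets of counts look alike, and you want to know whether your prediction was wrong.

You can't tell yet, because the coating helps decide what these cells build. On fibronectin, the mutants grip hard and fill with stress fibers and focal adhesions. Give them a poor foothold and they can sprout many filopodia. So plate both lines on bare glass and on poly-L-lysine, with fibronectin alongside, keeping serum the same. On each surface, take the mutant count minus the normal count, and compare those gaps. Watch live cells to be sure the spikes really grow outward. Only then judge your prediction, and say which surface you mean.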